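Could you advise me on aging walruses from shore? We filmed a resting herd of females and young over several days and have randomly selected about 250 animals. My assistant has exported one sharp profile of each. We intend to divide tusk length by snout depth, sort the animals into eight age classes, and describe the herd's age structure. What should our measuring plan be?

Usually people measure one convincing profile, but unnoticed tilt shortens the tusk and makes ages skew young. Apparent length is true length times the cosine of the tilt out of the image plane.

Reopen the video, search about 40 seconds either side of each still, and measure where the tusk is most nearly perpendicular to your sightline. Perhaps a third of fine assignments could change, but few broad ones. Evidence for those rates is thin, so score a subsample both ways. Otherwise, pool into 0–2, 3–5 and 6+ years and report the likely downward bias.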